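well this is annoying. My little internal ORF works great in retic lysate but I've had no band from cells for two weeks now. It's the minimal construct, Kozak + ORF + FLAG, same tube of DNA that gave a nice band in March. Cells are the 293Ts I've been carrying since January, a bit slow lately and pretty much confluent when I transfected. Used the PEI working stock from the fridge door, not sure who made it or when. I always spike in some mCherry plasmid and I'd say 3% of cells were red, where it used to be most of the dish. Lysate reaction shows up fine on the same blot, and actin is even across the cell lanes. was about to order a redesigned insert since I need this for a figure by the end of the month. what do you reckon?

Don't order the insert yet. Your transfection has failed: mCherry went from most of the dish to 3%, and at that level you wouldn't expect a band. The construct worked in March, and the retic lane shows that the transfer and antibody are fine.

The PEI is my first suspect, since working stocks can lose activity in the fridge and you can't vouch for this one's age or concentration. Borrow an aliquot that's working for someone now, or make fresh linear PEI at 1 mg/mL, pH 7, then filter it and freeze aliquots. The cells are a close second, as slow, long-passaged 293Ts transfect poorly, especially when confluent. Thaw an early vial today and give it two or three passages, or get a healthy flask from a neighbour to save a week. Test the old ones for mycoplasma too, given the slowdown, and bin them if they're positive.

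To sort it out this week, seed a six-well plate to be 60 to 70% confluent at transfection. Compare old PEI, fresh PEI and a commercial reagent such as Lipofectamine, on both your cells and the borrowed ones. For each PEI well, mix 2 µg of DNA, including your usual mCherry spike, with 6 µg of PEI in 200 µL of Opti-MEM, wait 15 minutes and add it dropwise. Check for red the next day. If fresh reagent rescues your cells, it was the PEI, and if only the borrowed cells light up, it was yours. If everything works, it was probably the confluence. Harvest the good wells at 36 to 48 hours, and with an untransfected control alongside, that blot could be your figure.

If every well is poor, check both plasmids on a gel and prep them fresh. Only if the red comes back without the band would I look at the protein, starting with 10 µM MG132 for four to six hours before harvest.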